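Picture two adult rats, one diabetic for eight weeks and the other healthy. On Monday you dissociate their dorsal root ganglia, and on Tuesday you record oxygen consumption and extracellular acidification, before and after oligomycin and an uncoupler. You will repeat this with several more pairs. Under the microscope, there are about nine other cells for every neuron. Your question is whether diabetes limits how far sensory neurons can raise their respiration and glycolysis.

Most people would begin by purifying the neurons. Surely, they reason, all those glycolytic glia must make half the acid. But after one night in culture, the non-neuronal cells can contribute very little acid and use very little oxygen, probably because they are tiny beside these neurons. You might sacrifice your largest neurons to remove a negligible signal.

So measure that signal first. Centrifuge the cells through 15% bovine serum albumin to remove debris. Take them up in medium with 10% serum and cytosine arabinoside, and put them straight onto the assay plastic. Leave out adhesive coatings, because the next step depends on neurons sticking poorly.

Shortly after plating, wash a set of sister wells repeatedly with medium. Away go most of the neurons, and the other cells stay. Establish the delay and wash count beforehand by staining.

On Tuesday, run both sets together with the same injections. Fix them, label with NeuN and DAPI, and count nuclei in the measured area. Why count? Because an empty well is also silent.

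Now subtract background and divide the washed rate by the mixed rate. Multiply by the number of non-neuronal cells in mixed wells over the number in washed wells. That is the non-neuronal share, somewhat overstated if neurons linger. Find it for each readout, at rest and stimulated, in diabetic rats too. If it is too small to explain your effect, stay with mixed cultures. Failing that, enrich, or describe the result as belonging to the mixture.

Prepare each pair together, assay it on one plate, and analyze it as a pair. Normalize to total nuclei, confirming that the groups have similar neuronal proportions.

The evidence here is slim, and washed wells are imperfect, since satellite glia can depart with neurons and lone glia may behave differently. Repeat the check whenever you change age, species or culture time.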